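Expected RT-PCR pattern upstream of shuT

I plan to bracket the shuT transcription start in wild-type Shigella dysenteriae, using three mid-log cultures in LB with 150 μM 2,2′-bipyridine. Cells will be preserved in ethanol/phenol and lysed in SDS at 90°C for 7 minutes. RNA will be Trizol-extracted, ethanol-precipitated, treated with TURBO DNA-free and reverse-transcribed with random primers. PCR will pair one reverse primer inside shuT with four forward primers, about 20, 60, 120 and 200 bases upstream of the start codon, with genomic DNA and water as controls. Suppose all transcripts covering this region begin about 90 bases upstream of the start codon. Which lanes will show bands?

Let's draw the start codon at zero and the RNA beginning at minus 90, running rightwards through shuT. A band needs one template carrying both primer sites. The primers at minus 20 and minus 60 lie within the transcript, while those at minus 120 and minus 200 lie outside it. We have assumed that no longer transcript reads through, so no cDNA can carry those last two sites.

Now, PCR responds to any matching DNA, so what else could give a band? Leftover chromosome would amplify with all four pairs. After Trizol extraction and TURBO DNase we expect very little, although a trace could appear at high cycle numbers. If there were no shuT RNA at all, we would see four blank lanes, or four similarly weak bands from that trace. Neither resembles a sharp cutoff between primers, so the two outer reactions already help us check for DNA. A tube without reverse transcriptase would confirm it directly.

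Could we lose a band that should be there? Bipyridine limits iron and relieves Fur repression, so the transcript should be present. Ethanol/phenol and hot SDS curb RNases, and a few minutes of heating should leave plenty of RNA spanning such short targets. Random priming can under-represent the extreme 5′ end, but cDNA primed downstream runs towards it, and minus 60 is comfortably inside. The genomic DNA lanes tell us whether each primer pair works.

So, for all three cultures, we expect cDNA bands with the 20 and 60 primers, the latter about 40 base pairs longer, and none with the 120 and 200 primers. Genomic DNA should give all four bands, increasing in size, and water should give none. We would then place the start between roughly 60 and 120 bases upstream, with 5′ RACE needed to identify the exact nucleotide.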